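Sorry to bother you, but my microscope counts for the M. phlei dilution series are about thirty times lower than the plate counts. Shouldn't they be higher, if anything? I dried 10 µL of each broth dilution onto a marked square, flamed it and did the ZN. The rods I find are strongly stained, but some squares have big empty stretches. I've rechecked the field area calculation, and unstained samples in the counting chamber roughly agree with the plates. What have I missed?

Most likely the cells are washing off during staining. Heat alone holds broth smears of waxy mycobacteria poorly, even with albumin present, which fits your bare stretches and good chamber counts.

Use poly-L-lysine or charged slides, and mix each sample 1:1 with 1% BSA, doubling the count afterwards. Air-dry completely and fix on a hotplate at 65 to 75°C for two hours. Then expose the uncovered smears to UV-C, which makes the albumin an effective adhesive: 10 minutes in a crosslinker at about 3.5 mW/cm², or at least four hours under a closed cabinet's germicidal lamp. When staining, rinse gently without blotting. To confirm, stain this alongside your usual preparation of the same dilution. Include a slide shielded from the UV, which can weaken acid-fast staining.

Uneven drying could also contribute, so scan the square's edges. If rods are piled there, count strips from edge to edge. If they're clumped, vortex with glass beads and 0.05% Tween 80.

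You're right that microscope counts should match or exceed CFU. If they stay low, use the chamber for numbers.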